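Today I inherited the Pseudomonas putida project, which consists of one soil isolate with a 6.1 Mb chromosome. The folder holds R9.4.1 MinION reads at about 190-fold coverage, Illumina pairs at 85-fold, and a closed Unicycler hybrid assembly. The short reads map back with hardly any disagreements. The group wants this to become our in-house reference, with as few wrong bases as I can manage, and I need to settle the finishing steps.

That clean mapping tells me little about repeats, where short reads cannot be placed reliably. NextPolish alone would probably leave a few dozen errors. Long reads can reach those sites, so I need medaka first, however good the draft looks.

I'll find the basecaller in the run log, select the matching model, and run medaka once. Its output may contain thousands of errors, and I must not take that as a reason to revert. Most will be homopolymer indels, which Illumina reads remove easily. Four rounds of NextPolish on that output should leave only a handful of errors overall. I won't substitute Pilon or ntEdit, since they may leave me worse off than if I had skipped medaka.

Before starting, I'll plot Illumina depth, because the new indels could survive wherever it drops away. The evidence for this order comes from Salmonella, and the repeat explanation is unproven, so I'll also make a version without medaka. Wherever the two finished sequences differ, I'll examine both read sets.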